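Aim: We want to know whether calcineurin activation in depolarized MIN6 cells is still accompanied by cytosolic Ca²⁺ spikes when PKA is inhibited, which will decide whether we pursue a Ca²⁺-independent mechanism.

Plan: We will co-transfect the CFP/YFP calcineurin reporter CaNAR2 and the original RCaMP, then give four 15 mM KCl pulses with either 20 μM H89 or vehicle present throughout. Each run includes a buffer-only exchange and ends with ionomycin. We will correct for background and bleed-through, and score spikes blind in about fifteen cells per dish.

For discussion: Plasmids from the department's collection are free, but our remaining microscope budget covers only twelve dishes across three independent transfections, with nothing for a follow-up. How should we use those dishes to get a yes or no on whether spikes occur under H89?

Our decision depends on being able to believe a flat calcium trace. PKA supports calcium entry and release in MIN6 cells, so H89 could shrink the spikes without abolishing them. The original RCaMP has roughly micromolar affinity and would mainly show us the large ones, whereas calcineurin can respond to rises of a few hundred nanomolar. CaNAR2 can also accumulate the effect of successive small rises. We could therefore see calcineurin activation with apparently no spikes, even though calcium was driving all of it.

Our controls would not catch this. Ionomycin shows that the sensor responds to a flood of calcium, which says little about small transients. The buffer exchange deals with perfusion artifacts, bleed-through correction with false red signals, and blinding with scoring bias, but none recovers an event below detection. More dishes with the same sensor would only repeat the ambiguity. H89 has other targets at 20 μM, though that affects whether we can blame PKA, and not whether spikes occur.

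Since plasmids are free and we have no follow-up, the sensitivity has to be there from the first dish. YC-Nano sensors are sensitive enough, but they occupy the CFP and YFP channels, so we would lose the comparison with CaNAR2 in the same cell. jRGECO1a is red and sensitive, but blue excitation can make it brighten artificially. jRCaMP1a, with an affinity near 200 nM, largely avoids that, and its slow decay matters little for KCl pulses.

We should replace RCaMP with jRCaMP1a, borrowing it if the collection lacks it, and run two H89 and two vehicle dishes from each of the three transfections, keeping the rest of the protocol. Pulse-locked spikes in cells that activate calcineurin would be a firm yes, and we think that is the likelier outcome. Flat traces in those cells across all three transfections, with clear vehicle responses, would be a reasonably strong no for cell-wide spikes, although calcium confined near channel mouths would remain possible.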